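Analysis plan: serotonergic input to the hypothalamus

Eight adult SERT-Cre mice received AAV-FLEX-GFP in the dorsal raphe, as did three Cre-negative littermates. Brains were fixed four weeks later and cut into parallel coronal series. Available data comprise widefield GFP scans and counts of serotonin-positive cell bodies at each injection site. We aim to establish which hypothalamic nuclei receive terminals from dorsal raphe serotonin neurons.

Inclusion will depend on axonal colabeling in each nucleus. FLEX vectors can express in non-serotonergic neurons, so scoring all GFP would overstate the projection and could add spurious targets. Neither soma counts nor littermate controls can identify an individual axon in an experimental brain.

Sections covering all candidate fields will be stained simultaneously for GFP, serotonin transporter (SERT) and serotonin, then imaged as confocal stacks (63×/1.4, one Airy unit). A segment will count as colabeled when SERT or serotonin accompanies it through consecutive optical sections. Only fields containing confirmed tortuous, varicose axons will be mapped as targets.

For every region and animal, we will calculate:

Specificity = colabeled GFP axon length / total GFP axon length.

We expect most axons to qualify, but FLEX leak is poorly quantified, so no fixed correction will be applied. Segments with GFP alone will be tabulated as unconfirmed. GFP-negative serotonin axons at matching depth will serve as staining controls, and the same nuclei will be examined in the littermates. The source will be assigned from the distribution of labeled somata.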